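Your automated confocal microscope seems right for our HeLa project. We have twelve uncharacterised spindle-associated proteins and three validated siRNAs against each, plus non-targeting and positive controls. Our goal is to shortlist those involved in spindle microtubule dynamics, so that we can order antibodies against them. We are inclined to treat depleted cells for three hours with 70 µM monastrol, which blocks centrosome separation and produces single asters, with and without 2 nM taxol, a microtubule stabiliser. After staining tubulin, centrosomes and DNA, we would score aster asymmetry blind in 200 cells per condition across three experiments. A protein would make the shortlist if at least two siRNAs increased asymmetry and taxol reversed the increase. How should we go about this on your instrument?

Thirty-six siRNAs and two controls, with and without taxol, make 76 wells, so each experiment fits on one 96-well imaging plate. With a HeLa cycle of about 22 hours, three hours of monastrol should trap roughly 10 to 15% of cells. A well of 10,000 would then offer around a thousand asters, leaving enough even if depletion or washing removes half.

Imaging time also looks manageable. At around 50 cells per 40× field, we need about 40 fields for 200 asters. Rounded cells call for stacks about 20 µm deep, which also capture asymmetry along the optical axis. At 15 seconds per three-channel stack, a plate takes about 13 hours, or one night.

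Counting noise is small beside a useful effect. If 20% of control asters are asymmetric, 200 cells give a standard error near three percentage points, so a rise to 40% should stand out across three experiments. Off-target effects matter more, but even if one siRNA in twenty misleads, the chance of at least two out of three doing so is about 0.7%. Across twelve proteins, that is roughly 0.1 false hits before we require rescue.

We might also worry that taxol simply overwhelms aster structure. Cells concentrate it, but 2 nM is in the range that damps microtubule growth, far below the hundreds of nanomolar used to force bundling and ectopic asters. The treated non-targeting wells will show its effect alone, and the positive control will show whether reversal works. That is adequate evidence for choosing antibodies.

I am fairly confident the design will deliver a useful shortlist, so we should go ahead as planned. We would run each experiment on its own plate, acquire tubulin, centrosome and DNA stacks overnight at 40× with roughly 1 µm steps, and export the single asters under coded names for blind scoring. Proteins that meet the two-siRNA and taxol criteria then go on the antibody order.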